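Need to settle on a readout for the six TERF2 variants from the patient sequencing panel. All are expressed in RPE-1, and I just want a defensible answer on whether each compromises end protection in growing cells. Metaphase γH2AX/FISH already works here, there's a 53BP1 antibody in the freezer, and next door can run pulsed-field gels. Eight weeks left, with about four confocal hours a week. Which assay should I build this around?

Build it around 53BP1 with telomere FISH in untreated interphase cells, with your metaphase assay alongside. Spreads alone can mislead, because some TRF2 basic-domain substitutions protect interphase telomeres yet appear to deprotect them within 2 h of colcemid, rather than the usual four or more. RPE-1 cells also have intact p53, so a severe variant may arrest and be underrepresented in spreads.

- Test the variants with endogenous TRF2 depleted and knockdown-resistant constructs, since native protein can hide loss of function. Expression on top mainly tests dominant effects.
- Include control knockdown, knockdown plus empty vector, and wild-type rescue at matched expression. Check this week that knockdown raises interphase foci and wild type suppresses them.
- Score 50 to 100 nuclei and 30 spreads (1 to 2 h colcemid) per line, blind, in three independent experiments, noting obvious fusions. Compare each variant with wild type within each assay using experiment means.
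- Those 810 spreads would take about 27 of your 32 confocal hours at two minutes each, so use a widefield microscope if possible. Otherwise, image nuclei first.

An interphase excess supports compromised protection in growing cells. An excess only in spreads suggests a mitotic defect that may need arrest to appear, so report it separately and check without colcemid if time allows.

Skip the pulsed-field gels, which mainly report length and extensive fusion. Report negatives as having no detectable protection defect in these assays, which does not establish that they are benign.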